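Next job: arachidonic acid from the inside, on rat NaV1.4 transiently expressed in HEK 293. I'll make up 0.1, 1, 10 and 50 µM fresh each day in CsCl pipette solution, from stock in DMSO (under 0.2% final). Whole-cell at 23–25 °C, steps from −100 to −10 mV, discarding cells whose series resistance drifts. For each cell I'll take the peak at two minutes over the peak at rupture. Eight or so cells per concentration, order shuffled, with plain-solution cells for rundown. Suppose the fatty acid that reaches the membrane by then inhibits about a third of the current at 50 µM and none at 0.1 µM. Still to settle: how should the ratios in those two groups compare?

Let's write each ratio as the ordinary drift after rupture multiplied by the fraction of current the fatty acid spares. Dividing within a cell removes expression level, and the first reading comes before appreciable dialysis. What else might differ between our groups?

DMSO could, if we dilute from a single stock, and the plain-solution cells would not reveal its effect. But it would need to remove tens of percent of the current to mimic this inhibition. Below 0.2%, and escaping readily across the membrane, it is likely to do very little. Matching it across solutions is easy, though it should not change our prediction.

We also expect drift as caesium enters and inactivation shifts negative. Would that cancel? Both groups share the timing and internal solution, and at −100 mV most NaV1.4 channels remain available, so any unequal loss over two minutes should be small beside a one-third block.

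We should therefore see a 50 µM ratio about two thirds of the 0.1 µM ratio, with the latter matching the plain-solution cells. That means about 0.67 against 1.0 without drift, or 0.60 against 0.90 with 10% rundown.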